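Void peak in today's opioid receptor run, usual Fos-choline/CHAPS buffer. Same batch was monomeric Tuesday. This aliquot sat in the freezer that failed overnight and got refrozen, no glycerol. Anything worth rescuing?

Probably not from the void peak. Thawing and slowly refreezing without glycerol most likely aggregated the receptor, and that rarely reverses. Any surviving monomer could be worth keeping, though.

1. Look at Tuesday's elution position. If there is still a peak or clear shoulder, pool it narrowly, keep it on ice and use it today. If it's all void, discard it, since extra detergent is unlikely to restore the fold.
2. Spin any uninjected sample at 100,000 g for 20 to 30 minutes at 4 °C, then run a little of the supernatant to see whether a preparative run is worthwhile.
3. Check radioligand binding per microgram before trusting anything you recover, ideally against Tuesday's value. Receptor in Fos-choline can be monomeric yet inactive.
4. Switch to an aliquot from another freezer if you have one. A normal trace confirms the thaw was responsible. If that also runs in the void, remake the buffer and check the column with standards.

If the whole batch thawed, test one more tube and start a new prep meanwhile. Membranes or cell pellets usually tolerate a thaw better, so check their binding before throwing them out.

For the next batch, add 10 to 20% glycerol and a stabilising ligand such as naloxone if your experiments allow, snap freeze single-use aliquots, and split them between two freezers.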